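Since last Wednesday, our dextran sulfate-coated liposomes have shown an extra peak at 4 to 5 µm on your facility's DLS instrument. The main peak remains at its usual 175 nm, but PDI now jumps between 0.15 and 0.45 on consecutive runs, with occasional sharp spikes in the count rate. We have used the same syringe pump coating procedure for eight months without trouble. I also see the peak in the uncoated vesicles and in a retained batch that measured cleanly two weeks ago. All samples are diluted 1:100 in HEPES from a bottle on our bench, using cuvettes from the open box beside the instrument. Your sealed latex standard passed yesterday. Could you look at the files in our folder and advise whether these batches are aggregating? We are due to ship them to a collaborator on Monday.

Your batches are probably not aggregating. I can't open your folder from here, but what you describe points to stray particles introduced when the samples are prepared for measurement. The main peak hasn't moved, the spikes and erratic PDI suggest occasional large objects crossing the beam, and the same peak appears in uncoated vesicles and a previously clean batch. The sealed standard shows that the instrument is working, but it bypasses both your buffer and the cuvettes.

The likeliest source is the bench HEPES, which can grow microbes or collect dust, followed by the open cuvette box. To separate them, run the old buffer alone and freshly made, 0.2 µm filtered buffer alone, each in a cuvette from the open box and one from an unopened pack. Watch the count rate, since sizes reported for blanks mean little. A clean blank gives a low, steady trace. Replace whichever item the spikes follow, and if all four are clean, check your tips and dilution tubes.

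Then remeasure the retained batch and the shipment batches at 1:100 in fresh buffer, using new cuvettes rinsed with it. Discard the first millilitre through the filter, check for bubbles, equilibrate for two minutes and take three to five runs. Don't filter or centrifuge the liposomes themselves, because that would remove the aggregates you are testing for. If you get a single peak near 175 nm with your usual PDI, ship on Monday and include those results.

If the peak persists despite clean blanks, look at the undiluted stocks by phase contrast microscopy, where micron-sized clumps or microbes should be visible, and hold any affected batch. Also check whether that HEPES bottle was used to make or coat the batches. If it was and it proves contaminated, I would remake them, particularly for cell or animal work. The checks take about an hour, so doing them today leaves you the most time before shipping.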